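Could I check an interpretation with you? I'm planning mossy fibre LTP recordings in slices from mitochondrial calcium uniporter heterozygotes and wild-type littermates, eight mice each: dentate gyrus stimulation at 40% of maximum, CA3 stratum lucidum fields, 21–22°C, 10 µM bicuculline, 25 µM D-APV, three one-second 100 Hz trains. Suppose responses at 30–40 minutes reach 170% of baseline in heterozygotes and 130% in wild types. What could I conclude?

A stratum lucidum field is a summed response, so dentate stimulation can give you mossy fibre input mixed with some associational or perforant path input, especially with inhibition blocked. Could those other synapses be producing your difference? Their LTP depends largely on NMDA receptors, which your D-APV blocks, whereas mossy fibre LTP does not need them. So they would mainly add an unpotentiated component that shrinks the percentage in both groups. To turn a 70% increase into 30% by dilution alone, the mossy fibre share would have to be less than half as large in wild types, consistently across eight mice. With littermates and the same placement and stimulation rules, that seems unlikely. The customary DCG-IV application at the end would document the mossy fibre share.

Provided the difference holds with the mouse as the statistical unit, I'd conclude that losing one copy of the uniporter gene enhances NMDA receptor-independent mossy fibre LTP under these conditions. Altered presynaptic calcium handling would be a reasonable hypothesis for the mechanism.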